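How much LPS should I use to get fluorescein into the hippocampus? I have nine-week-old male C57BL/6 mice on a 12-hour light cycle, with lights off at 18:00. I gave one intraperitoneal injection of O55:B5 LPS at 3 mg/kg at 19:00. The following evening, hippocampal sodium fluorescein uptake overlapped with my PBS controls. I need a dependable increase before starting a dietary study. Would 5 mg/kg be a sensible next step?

Try two smaller doses instead. At 5 mg/kg you may get some leak, but you also risk deaths, and there may be no useful single dose in between.

Inject 2 mg/kg intraperitoneally at 19:00 under red light on two consecutive days. At 0.5 mg/mL in PBS, that is 4 µL per gram, using the first day's weight both times. Keep your evening slot, because morning dosing produces little hippocampal leak. Monitor weight and humane endpoints throughout.

Twenty-four hours after dose two, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Wait 45 minutes, anesthetize, collect serum, and perfuse with cold heparinized PBS. Divide fluorescein per gram of hippocampus by fluorescein per microliter of serum, correcting for dilutions.

This can give consistent leak with negligible mortality, although why repetition helps is untested. Support comes from small groups of young males, and other labs report mixed results. Before committing your diet groups, confirm survival and separation from time-matched PBS controls in a few mice. If leak stays weak, check lighting, timing and LPS handling first.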